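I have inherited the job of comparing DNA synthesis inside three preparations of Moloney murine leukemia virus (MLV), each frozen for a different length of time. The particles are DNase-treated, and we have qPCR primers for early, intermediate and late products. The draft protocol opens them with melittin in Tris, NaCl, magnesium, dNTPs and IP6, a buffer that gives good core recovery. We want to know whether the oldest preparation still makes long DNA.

Before thawing anything, I need to add millimolar ribonucleotides to that buffer. With only IP6 and dNTPs to support synthesis, even good particles will make little DNA and almost nothing around 1.5 kb. I could wrongly blame the freezer.

The simplest fix is 6.7 mM neutralized ATP, although CTP at that concentration also works. GTP, UTP and extra IP6 stabilize cores without restoring full synthesis, so our good recovery is no assurance of activity.

My final mix will contain 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 6.7 mM ATP, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin. I won't raise magnesium to offset chelation without testing it. After 10 hours at 37 °C, I'll column-purify the DNA, quantify all three products and confirm long ones by endpoint PCR.

The mechanism is unknown, and the requirement is established in only one buffer system, so each preparation also gets a tube without ATP.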